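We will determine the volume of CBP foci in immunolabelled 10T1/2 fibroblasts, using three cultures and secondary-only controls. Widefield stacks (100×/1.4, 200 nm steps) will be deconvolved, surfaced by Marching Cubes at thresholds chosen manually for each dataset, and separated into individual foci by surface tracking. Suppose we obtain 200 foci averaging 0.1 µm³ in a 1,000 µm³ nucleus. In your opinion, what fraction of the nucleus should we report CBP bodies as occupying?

Let's start with the arithmetic: 200 foci at 0.1 µm³ make 20 µm³, or 2% of the nucleus. Each is equivalent to a sphere about 0.58 µm across. We need to know how much of that size belongs to the body and how much to the microscope.

We can put a point source beside it. With this objective, its image is roughly 0.25 µm wide and 0.6 to 0.7 µm deep at half maximum, enclosing about 0.02 µm³. If we draw the surface at 20% of the peak, that grows to roughly 0.07 µm³, and at 10% to roughly 0.12 µm³. So an object of almost no volume can produce our entire measurement. Deconvolution tightens the image, but it cannot recover the outline of an unresolved object, and widefield depth resolution remains poor. Marching Cubes simply wraps whichever contour we choose, and secondary-only controls tell us about background without locating the true edge.

Now we try some possible real sizes. Two hundred bodies 0.1 µm across would occupy about 0.01% of the nucleus. At 0.2 µm they would occupy 0.08%, at 0.3 µm about 0.3%, and at 0.5 µm about 1.3%. With hand-picked thresholds, all could yield surfaces near 0.1 µm³, which leaves about a hundredfold range. Could the threshold also move their centres? For separate, roughly symmetrical spots, the contour expands about the same centre, so positions barely change, and they do not enter this fraction anyway.

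We should report about 200 resolved foci whose thresholded images cover 2% of the nucleus, and treat that as a rough upper limit for the detected bodies. Their physical occupancy is probably well below 1%, but these stacks do not determine it. We can check by processing 100 nm beads identically and varying the threshold. If the foci resemble the beads, we need 3D STED, localisation microscopy or immunoelectron microscopy to size them.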